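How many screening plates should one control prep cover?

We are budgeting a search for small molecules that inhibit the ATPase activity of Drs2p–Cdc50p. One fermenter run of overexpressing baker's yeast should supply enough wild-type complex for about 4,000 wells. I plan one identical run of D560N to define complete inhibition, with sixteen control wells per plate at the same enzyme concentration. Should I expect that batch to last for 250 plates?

No, expect it to run out far sooner. Dividing 4,000 by sixteen assumes that the mutant yields as much as wild type. When overexpressed in yeast, D560N gives very low amounts of both Drs2p and Cdc50p, and the purified yield is correspondingly small. Why this happens is not known.

You would have to either use up the batch quickly to match concentrations, or dispense equal volumes and define complete inhibition with wells containing much less complex. The second choice would put a poorly matched reference into every inhibition value in the screen.

Your budget does work with E342Q. This substitution in the DGET dephosphorylation motif inactivates the enzyme, and the mutant purifies with Cdc50p at wild-type levels.

1. Build a single plasmid expressing Drs2p E342Q and Cdc50p, and confirm it by sequencing.

2. Use the same fermenter volume, induction and purification as for wild type.

3. Quantify both subunits and dilute the complex to the screening concentration. The number of plates is the total amount of complex divided by sixteen times the amount per well.

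4. Before screening, test both preparations with and without PI4P, keeping phosphatidylserine in all wells. E342Q should show no detectable increase with PI4P. It will still give a background signal, probably from another ATPase in the preparation, so do not reject it for reading above buffer.

5. Score compounds on the PI4P-dependent rate. If Δ is the rate with PI4P minus the rate without, percentage inhibition is 100 × (Δ untreated wild type − Δ treated wild type) ÷ (Δ untreated wild type − Δ E342Q).

Book the control run for E342Q, and budget for roughly 250 plates, less whatever you need for validation and dispenser dead volume.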